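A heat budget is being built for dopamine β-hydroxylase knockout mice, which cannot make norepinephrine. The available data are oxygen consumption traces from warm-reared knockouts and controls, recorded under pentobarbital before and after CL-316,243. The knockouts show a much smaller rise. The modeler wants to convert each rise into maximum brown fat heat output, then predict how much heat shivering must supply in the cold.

Oxygen must arrive before fat can consume it, so, schematically,

`measured rise ≈ min(tissue capacity, spare oxygen delivery)`.

The rise estimates capacity only while delivery suffices. Pentobarbital depresses circulation and breathing, and these knockouts probably cannot compensate, although that mechanism remains untested. Normal fat could therefore enter the budget as defective, inflating predicted shivering.

Remeasure awake at 33 °C. Acclimate for 90 minutes, inject saline to gauge handling, let expenditure settle, then give CL (1 mg/kg subcutaneously). Calculate sustained expenditure minus settled baseline. Lower the model's brown fat parameter only if ex vivo respirometry or depot measurements support a tissue deficit.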